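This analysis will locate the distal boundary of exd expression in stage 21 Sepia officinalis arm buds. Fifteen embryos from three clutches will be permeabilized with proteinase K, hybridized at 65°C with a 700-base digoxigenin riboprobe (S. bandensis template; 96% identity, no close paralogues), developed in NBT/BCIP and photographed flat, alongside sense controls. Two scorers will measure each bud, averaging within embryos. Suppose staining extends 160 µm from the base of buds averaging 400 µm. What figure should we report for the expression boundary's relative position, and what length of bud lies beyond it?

Let's follow the signal from transcript to ruler. We start with exd mRNA fixed in the bud, which the probe has to reach. Proteinase K could leave deep cells inaccessible, or digest the thin tip and lose its RNA. But to create a false boundary, it would have to erase signal over a similar distal stretch in embryo after embryo. These buds are small and exposed, and serious overdigestion would show as ragged tissue, so that is unlikely.

Next, our S. bandensis probe could bind its target, bind something else or wash away. At 96% identity we have about 28 mismatches in 700 bases, which lowers the melting temperature by roughly 4 to 6°C. A long RNA duplex normally has that much margin in standard hybridization buffer at 65°C. Any loss would also apply along the whole bud, dimming the stain without singling out one end. With no close paralogues, there is no likely second target, and the sense controls will reveal general sticking or endogenous phosphatase activity.

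The bound probe then recruits the antibody's enzyme, which turns NBT/BCIP into a precipitate that stays close to where it forms. Longer development can push a graded edge outward, perhaps by a cell or two, but a rough allowance of 10 to 20 µm is only 2.5 to 5% of bud length. Finally, we photograph the buds flat and measure both lengths along the same axis, so little is lost to foreshortening and uniform shrinkage cancels in the ratio.

So we report the boundary at 160/400 = 0.40, or 40% of bud length from the base. That leaves 240 µm, the distal 60% of the fixed bud, beyond detectable exd expression.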